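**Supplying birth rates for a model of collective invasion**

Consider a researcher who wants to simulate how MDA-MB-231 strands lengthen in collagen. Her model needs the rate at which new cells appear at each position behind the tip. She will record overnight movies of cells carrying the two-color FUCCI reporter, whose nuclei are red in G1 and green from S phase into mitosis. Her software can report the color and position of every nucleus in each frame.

The natural first attempt is to make the birth rate proportional to the green fraction at each position. However, green combines S with G2, and these phases have opposing gradients in such strands. DNA synthesis concentrates at the rear, cells advance during G2, and leaders divide most often. The pooled signal can look flat and lead the model to add cells in the wrong places.

The movies allow divisions to be counted directly. Take frames every 20 minutes for up to 20 hours, and record each mother cell's rank from the tip when it divides. Score up to eight cells, pooling ranks 5–8. Then calculate:

Birth rate at a rank = divisions at that rank ÷ cell-hours observed at that rank.

Because laboratories disagree about these gradients, the researcher should also score EdU and phospho-histone H3 by rank in independent fixed preparations. A ratio of mitosis to synthesis that rises tipward shows that the two are separated in her strands. She should then enter the directly counted rates into the model.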